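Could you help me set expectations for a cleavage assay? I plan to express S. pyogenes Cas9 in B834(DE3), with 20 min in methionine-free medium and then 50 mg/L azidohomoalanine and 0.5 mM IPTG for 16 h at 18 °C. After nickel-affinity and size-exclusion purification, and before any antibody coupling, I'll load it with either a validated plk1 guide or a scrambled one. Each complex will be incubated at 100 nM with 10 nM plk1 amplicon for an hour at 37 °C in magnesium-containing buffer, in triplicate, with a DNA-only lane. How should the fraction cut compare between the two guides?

B834(DE3) cannot make methionine, so after depletion its methionyl-tRNA synthetase loads azidohomoalanine instead. Cas9 has roughly twenty methionines among 1,368 residues, and most will be replaced. Could that spoil folding or catalysis? The analogue is close to methionine in size, is uncharged and is usually well tolerated, while the RuvC and HNH active sites rely on acidic residues, histidines and magnesium. Expression at 18 °C favours folding, and size exclusion removes aggregates. You also have a tenfold excess of enzyme and an hour for a reaction that normally takes minutes. Even if only a fifth of the protein were active, there would be enough to cut all the DNA, so the substitution is unlikely to change your result.

Expect the plk1 complex to cut most of the amplicon, roughly 80% or more, giving two fragments whose sizes add up to the original. The scrambled complex should cut essentially none and look like the DNA-only lane in all three replicates. Treat with proteinase K before loading, since Cas9 holds on to its products.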